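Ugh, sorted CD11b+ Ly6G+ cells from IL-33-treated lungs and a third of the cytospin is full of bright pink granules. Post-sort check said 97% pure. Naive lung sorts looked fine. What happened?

Those are almost certainly eosinophils. IL-33 expands and activates them, they are CD11b+, and some can express Ly6G in inflamed lungs. Naive lungs have too few to matter. Your 97% only shows that the cells fall back into the gate you drew.

There are three likely ways they got in:

- They have real, usually intermediate, Ly6G staining. Gate on Ly6G-bright cells and add an eosinophil marker. Also check that your clone is 1A8, since RB6-8C5 (Gr-1) binds Ly6C too.
- Autofluorescence or nonspecific binding pushed them over a gate set on naive lung. Use Fc block, titrate the antibody, and move Ly6G to a bright red-excited dye, away from FITC and BV510.
- They came through attached to neutrophils. This is less likely with such a clean reanalysis, but tight singlet gates and 2 mM EDTA will help.

Start with your existing files by plotting Ly6G against side scatter for the sorted gate. Eosinophils should sit higher in scatter and usually lower in Ly6G. Then run a Ly6G fluorescence-minus-one control on IL-33-treated lung. If they remain in the gate, it's autofluorescence or spillover. If they drop out, the antibody is binding, and an isotype control will help show whether that is specific.

For the next sort, add Siglec-F and CCR3, and take live CD45+ CD11b+ singlets that are Ly6G-bright, CCR3-negative and lower in side scatter. Exclude Siglec-F-high cells, but look before dumping everything positive, because some neutrophils in inflamed lung acquire Siglec-F. CCR3 can drop with activation and digestion, so don't rely on it alone.

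Cytospin a small pilot sort first, judging by granule colour because both cell types can have ring-shaped nuclei in mice. If it's still mixed, sort the bright and intermediate Ly6G fractions separately and keep the clean one. Treat any RNA or functional data from the earlier IL-33 sorts as coming from a mixed population.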